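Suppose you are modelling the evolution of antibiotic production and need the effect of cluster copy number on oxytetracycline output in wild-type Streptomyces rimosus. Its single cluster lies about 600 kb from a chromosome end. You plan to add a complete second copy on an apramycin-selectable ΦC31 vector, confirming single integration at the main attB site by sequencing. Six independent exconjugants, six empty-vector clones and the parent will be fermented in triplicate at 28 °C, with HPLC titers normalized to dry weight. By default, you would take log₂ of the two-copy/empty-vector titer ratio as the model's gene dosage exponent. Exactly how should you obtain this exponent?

If output scales as copy number raised to an exponent, log₂ of the titer ratio gives that exponent, provided I have doubled equivalent copies. My empty-vector clones account for attB disruption, the backbone and apramycin selection. Sequencing excludes multiple integration, dry weight handles differences in biomass, and independent exconjugants should expose an occasional aberrant clone.

The added cluster, though, ends up somewhere quite different from the original. The main ΦC31 site lies in the core of the linear chromosome, whereas the native cluster sits in an arm. Streptomyces cores and arms differ in folding and in transcription over the growth cycle, and loci nearer the origin are more abundant during replication. That last effect may fade by the production phase, but I cannot assume the others do. Results differ between labs on whether relocating a cluster changes its output, but the empty vector carries no cluster, so it cannot reveal any of this.

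Would it matter? If output were strictly additive but the new copy were three times as productive, I would see a fourfold titer and infer an exponent of two when the truth was one. A weak copy would instead mimic saturation. Those readings imply very different selection on duplication, and replication cannot separate them.

I could measure a strain carrying only the attB copy, but if it differed from the parent I would need further assumptions to convert its output into effective dosage. Since natural copy gains commonly arise by local amplification, a tandem duplication is the more direct test. Such repeats can collapse or expand, especially in an unstable arm, so their number needs checking at harvest.

The default ratio risks mistaking position for dosage, and I would not enter it. I would build the duplication at the native locus, with marker-matched single-copy controls, and confirm copy number and arm integrity by sequencing harvested cultures. My exponent would be the difference in mean log₂ normalized titer, with clones as replicates, applying only between one and two copies.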